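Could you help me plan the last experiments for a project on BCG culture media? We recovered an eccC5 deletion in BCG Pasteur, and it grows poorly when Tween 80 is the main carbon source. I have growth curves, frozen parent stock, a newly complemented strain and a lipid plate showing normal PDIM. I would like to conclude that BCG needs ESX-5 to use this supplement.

Test the outer membrane first. Recovering mutants in this normally essential system selects for leaky cells, which can still make PDIM. Plate parent, mutant and complemented lawns in triplicate with discs containing 200 µg ampicillin and 25 µg clavulanic acid, then compare inhibition areas. This extrapolates from other mycobacteria, so confirm that the dose separates your parent from a known leaky strain. If mutant and complement are both hypersensitive, although complementation restores PE_PGRS secretion, a secondary defect is likely. Credit eccC5 only with growth changes that complementation reverses, and only in that background.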